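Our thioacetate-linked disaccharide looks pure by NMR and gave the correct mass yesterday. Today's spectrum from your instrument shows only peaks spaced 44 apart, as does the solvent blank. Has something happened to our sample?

Your sample is very probably fine. Peaks 44 apart are characteristic of polyethylene glycol, and their presence in the blank points to our instrument or the shared solvent or vials. PEG ionizes so well that it can completely suppress your signal.

1. Keep your stock cold, and don't submit any more yet.
2. We'll run fresh solvent from clean glass. If PEG persists, we'll flush the lines and clean the source.
3. Once the blank is clean and a standard reads correctly, bring a fresh dilution, about 10 µg/mL, avoiding detergent-washed glassware and plastic syringes. We'll look for yesterday's ion, usually the sodium adduct.

If you need reassurance today, repeat the proton NMR and check that the thioacetate singlet near 2.3 ppm still integrates correctly.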